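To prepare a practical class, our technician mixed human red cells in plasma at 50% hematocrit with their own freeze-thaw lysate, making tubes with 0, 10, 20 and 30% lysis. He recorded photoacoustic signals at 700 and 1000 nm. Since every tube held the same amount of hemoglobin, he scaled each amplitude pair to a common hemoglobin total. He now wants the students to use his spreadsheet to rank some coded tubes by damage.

The scaling removes the information the students need. Equal hemoglobin does not guarantee equal near-infrared amplitude in blood this concentrated. The apparent total follows the intact cells, so his most damaged tube should read roughly a third low.

He should return to the raw peak-to-peak values, confirm that the geometry was unchanged, and normalize only for fluence and gain. Solving P = εHb·a + εHbO2·b with the extinction coefficients at each wavelength gives the apparent total, T = a + b. If the unlysed tube gives T0, then 1 − T/T0 estimates the lysed fraction, and its spun hematocrit multiplied by T/T0 estimates intact hematocrit. A curve of estimated against known lysis will correct the overshoot expected at the upper end. The coded tubes must share that donor and starting hematocrit.

Saturation, b/T, survives his scaling but shifts too little to rank the tubes. Because this technique has had little testing, he should run replicates before class and verify by chemical assay that the mixtures really contain equal hemoglobin.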